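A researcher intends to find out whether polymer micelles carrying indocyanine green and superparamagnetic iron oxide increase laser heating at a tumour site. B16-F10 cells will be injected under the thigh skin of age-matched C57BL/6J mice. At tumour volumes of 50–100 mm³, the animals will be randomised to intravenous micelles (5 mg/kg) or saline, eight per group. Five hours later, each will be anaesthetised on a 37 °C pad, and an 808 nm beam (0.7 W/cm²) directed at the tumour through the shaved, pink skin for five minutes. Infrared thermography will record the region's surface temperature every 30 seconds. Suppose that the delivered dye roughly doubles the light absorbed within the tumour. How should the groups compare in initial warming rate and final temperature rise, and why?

Initial warming depends on absorbed power divided by the heat capacity of the illuminated tissue. Conduction, blood flow and surface losses then bend the curve towards a plateau.

The skin of a black mouse might seem a competing absorber, but it would need to rival the tumour to obscure the comparison. Pigment in this strain lies mainly in hair and growing follicles, so shaved, pink skin should add only modest heating at 808 nm in both groups. The tumour itself matters more: B16-F10 usually makes melanin, which absorbs at this wavelength. Saline controls should therefore warm appreciably. Heavy pigmentation could limit what dye can add, but the assumed doubling already includes that baseline.

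Among the other materials, saline and polymer absorb negligibly, while iron oxide absorbs weakly compared with the dye and produces no magnetic heating without an alternating field. Anaesthesia and the pad affect perfusion and starting temperature in both groups alike. The beam can bleach indocyanine green, which may trim late heating but would neither alter the initial slope nor be likely to erase the difference within five minutes.

The micelle group should initially warm at close to twice the saline rate and finish with a clearly larger rise above its own starting temperature. The final ratio will probably be somewhat below two because of shared skin absorption, dye bleaching and heat-induced blood flow. Both curves should climb and then flatten, and the excess over the substantial saline rise is the micelles' contribution.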